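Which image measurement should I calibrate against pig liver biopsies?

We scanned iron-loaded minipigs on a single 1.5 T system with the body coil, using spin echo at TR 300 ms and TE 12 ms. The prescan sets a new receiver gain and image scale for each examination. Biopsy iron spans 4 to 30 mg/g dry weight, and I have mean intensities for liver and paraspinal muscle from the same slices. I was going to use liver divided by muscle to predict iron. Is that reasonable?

Best answer: Dividing by muscle is standard, and its drawback is that the muscle's variability enters your measurement. That can make liver alone more precise when settings are fixed, particularly at short TR and moderate iron. Your gain and scale, however, are reset at every examination. Raw intensities are therefore not comparable, and the ratio cancels a real scaling difference shared by both tissues. Go ahead as planned: fit ln(iron) = a + b × (liver/muscle), exponentiate to predict iron, and check against biopsy by leaving out whole pigs.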